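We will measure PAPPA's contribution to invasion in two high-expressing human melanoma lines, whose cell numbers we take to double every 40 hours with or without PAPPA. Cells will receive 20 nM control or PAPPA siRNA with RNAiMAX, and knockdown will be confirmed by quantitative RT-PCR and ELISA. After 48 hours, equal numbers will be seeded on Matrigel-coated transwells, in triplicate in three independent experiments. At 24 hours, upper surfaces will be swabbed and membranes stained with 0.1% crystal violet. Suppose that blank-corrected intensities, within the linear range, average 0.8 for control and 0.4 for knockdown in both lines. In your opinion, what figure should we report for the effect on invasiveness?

The obvious reading is that PAPPA knockdown halves invasion. Crystal violet on a swabbed membrane measures the cells that reached the underside, and the readings are blank-corrected and within the linear range. The ratio of 0.4 to 0.8 therefore corresponds to about half as many invaded cells in each line.

What could undo this is a difference in cell number. If knockdown slowed growth or killed cells, the membrane would carry less stain even if each cell were just as invasive. That would require the knockdown population to fall well behind the control during the assay itself, because seeding equal numbers removes any difference that arose in the 48 hours after transfection.

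With a 40-hour doubling time, cells increase roughly 1.5-fold in 24 hours. Even a complete growth arrest in the knockdown cells would only lower the signal from 0.8 to roughly 0.53, so reaching 0.4 through cell number alone would also take appreciable cell loss. Here, moreover, the doubling time is the same with or without PAPPA. Since it describes net cell number, it already accounts for both division and death. The same growth factor applies to both groups and cancels in the ratio, leaving nothing to correct.

For the report, average the triplicate wells within each experiment and express knockdown relative to that experiment's control. Give the mean and its spread or confidence interval separately for each line, with the three independent experiments as the replicates, alongside the knockdown measured by RT-PCR and ELISA.

The straightforward reading holds. Report that PAPPA siRNA reduced Matrigel invasion by about 50% relative to control siRNA at 24 hours in both melanoma lines.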